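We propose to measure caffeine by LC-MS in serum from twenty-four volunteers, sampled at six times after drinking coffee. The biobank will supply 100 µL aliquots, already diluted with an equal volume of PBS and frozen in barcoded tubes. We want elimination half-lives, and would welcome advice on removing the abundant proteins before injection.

Removing protein means discarding part of the sample, so as reviewer I considered whether the analyte would go too. Parasite surveys of deer hides miss a worm that stays on the carcass in just that way. In serum, added saline makes small proteins precipitate at lower acetonitrile percentages, sending them into the waste with albumin.

That loss, however, concerns targets that are themselves proteins. Caffeine is a small molecule that remains dissolved in aqueous acetonitrile, and solvent precipitation is a standard preparation for it. The PBS is no obstacle. Add three volumes of acetonitrile containing your usual internal standard, vortex, centrifuge, and dilute the supernatant into mobile phase for injection.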